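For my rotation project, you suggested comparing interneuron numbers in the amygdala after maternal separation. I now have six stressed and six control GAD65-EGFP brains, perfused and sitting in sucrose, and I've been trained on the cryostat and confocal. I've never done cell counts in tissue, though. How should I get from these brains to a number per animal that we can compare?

I'd estimate total GFP-labelled interneurons in the basolateral amygdala with the optical fractionator, since density alone misleads if stress changes volume. You'll need a second marker, because in this region roughly a third of the line's green cells may be principal neurons, which could mask or mimic a stress effect. Have someone code the brains, and process both groups together.

Once they've sunk, freeze them and cut 50 µm coronal sections through the whole amygdala, roughly 0.6 to 3.2 mm behind bregma. Collect four series, storing spares in antifreeze at −20°C. Stain one randomly chosen series with anti-GFP, anti-GABA or anti-GAD67, and DAPI. Practise on a spare brain first.

Before counting, check GFP against the principal cell marker CaMKII in a spare series from both groups, because the fraction is uncertain and stress could alter expression. The line also misses most parvalbumin and somatostatin cells, so your number covers only a subset of interneurons.

Outline the nucleus on one consistent side using DAPI and an atlas. Take stacks with a 40× or 63× oil objective at 1 µm steps on a randomly placed grid. In Fiji or Stereo Investigator, count green cells positive for GABA or GAD67 whose nuclei come into focus within the counting frame, omitting two borders and about 3 µm at each surface. Aim for 200 per animal, and tally other green cells separately, since some may be weakly stained interneurons.

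Multiply your count by four, by grid square area over frame area, and by measured section thickness over counting depth. Compare the six values per group with Welch's t-test, plotting every animal and noting litters, since littermates aren't independent and should be averaged or modelled together.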